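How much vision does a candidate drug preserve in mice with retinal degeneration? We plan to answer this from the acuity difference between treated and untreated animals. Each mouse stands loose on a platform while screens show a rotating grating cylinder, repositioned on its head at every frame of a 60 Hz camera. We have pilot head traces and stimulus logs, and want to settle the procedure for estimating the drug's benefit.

A hasty estimate could mistake agitation for poor sight, distorting the benefit if the groups react differently.

To see why, let p be head position and c the cylinder center. With immediate recentering, a head jerk J produces an equal shift just afterward. At screen distance D, stripes on one side suddenly expand by roughly J/D. This can resemble looming and provoke another jerk, closing a loop.

To weaken it, spread each shift over N frames:

c[t] = (p[t] + ... + p[t−N+1])/N.

Then c[t] − c[t−1] = (p[t] − p[t−N])/N, so an isolated jerk moves the center only J/N per frame. The resulting offset disappears when the mouse settles.

Start with N = 40, which lags about 0.3 seconds, and prefill with the first valid position. Exempt stripe rotation and scored head angles.

The algebra cannot predict what startles mice, and the evidence is informal. Therefore, increase N with live animals until logs show no chains of shifts and jerks. Hold N constant, collect fresh acuities, and subtract the untreated mean from the treated mean.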